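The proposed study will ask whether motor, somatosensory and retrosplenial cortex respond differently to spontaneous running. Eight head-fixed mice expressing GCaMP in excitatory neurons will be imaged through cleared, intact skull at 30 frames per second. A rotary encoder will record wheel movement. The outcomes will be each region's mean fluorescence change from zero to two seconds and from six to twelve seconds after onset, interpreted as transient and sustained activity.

The design will include three additional mice expressing only GFP in excitatory neurons, with matching skull preparation, optics and running behavior. They are required because GFP fluorescence in this preparation climbs rapidly at running onset and then falls slowly. A comparison with rest alone could therefore misidentify both outcomes as neural. Glass windows would largely remove the early artifact, but the sustained outcome would still require these controls.

Both groups will share the same bout criteria, baseline, regional masks and correction. We will plot onset averages for every region before and after correction, and compare the groups within each outcome period. We will not treat the difference between group averages as an exact calcium amplitude, since brightness and background differ.

If corrected GFP responses are absent or much smaller in both periods, the pipeline will be retained. If they are comparable, we will suspend the affected claim and try a correction calibrated on GFP recordings, evaluated in held-out GFP animals. Only responses that clearly exceed the GFP response will be reported as calcium changes.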